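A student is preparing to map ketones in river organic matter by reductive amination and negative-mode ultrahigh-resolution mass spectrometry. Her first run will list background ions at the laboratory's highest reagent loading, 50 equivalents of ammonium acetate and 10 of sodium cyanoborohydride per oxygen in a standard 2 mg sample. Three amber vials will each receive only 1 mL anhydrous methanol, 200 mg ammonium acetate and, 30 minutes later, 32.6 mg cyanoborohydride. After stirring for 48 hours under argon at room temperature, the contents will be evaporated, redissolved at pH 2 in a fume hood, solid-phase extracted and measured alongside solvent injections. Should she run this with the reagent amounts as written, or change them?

It helps to begin with what the weights represent. The 200 mg of ammonium acetate is about 2.6 mmol, and 32.6 mg of sodium cyanoborohydride is about 0.52 mmol. Both correspond to 0.052 mmol of oxygen, or 0.83 mg. That is roughly 42% of a 2 mg sample, a sensible figure for river organic matter. The vials contain no sample because their job is to show what the procedure produces by itself.

Now picture the first 30 minutes. This is a lot of salt for 1 mL of methanol, but even if some stays undissolved, the real samples will meet the same conditions. Once the reductant goes in, it has 48 hours to react with trace impurities or slowly decompose. Having no ketones to consume it makes little difference, because even a real sample would leave most of this large excess unused.

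Evaporation removes methanol and some ammonia and acetic acid. At pH 2, the remaining reductant breaks down, releasing hydrogen and hydrogen cyanide, and that step is already assigned to a fume hood. During extraction, most sodium, ammonium, acetate and borate pass into the waste. Whatever stays on the cartridge and then elutes, including material leached from the cartridge itself, is exactly what she wants to list. Using less reagent could hide ions that later appear in her samples.

Finally, background ions may look stronger in the spectrometer without organic matter competing for charge. That is acceptable for a list of possible contaminants. Three vials show which peaks recur, and the solvent injections identify those coming from the instrument.

She should run it with the amounts as written. I am confident that they match the intended highest loading and make a suitable blank for listing background ions.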